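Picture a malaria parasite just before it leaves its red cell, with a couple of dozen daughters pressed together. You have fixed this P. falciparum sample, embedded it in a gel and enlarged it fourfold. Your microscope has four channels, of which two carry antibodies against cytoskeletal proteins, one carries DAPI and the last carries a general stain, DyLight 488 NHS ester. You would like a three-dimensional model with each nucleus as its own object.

Your chemistry training says to keep albumin away from an amine-reactive dye. Follow it here, and you mainly see protein-rich organelles. Instead, apply the dye at 10 µg/mL in PBS with 3% bovine serum albumin, in the same tube. Now the red cell, parasite and nuclear membranes stand out. Subtract that image from DAPI, and the gaps between neighbouring nuclei deepen, helping a threshold separate them. We don't know why albumin does this, and evidence is sparse, so try both diluents on halves of a gel and compare the edges.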